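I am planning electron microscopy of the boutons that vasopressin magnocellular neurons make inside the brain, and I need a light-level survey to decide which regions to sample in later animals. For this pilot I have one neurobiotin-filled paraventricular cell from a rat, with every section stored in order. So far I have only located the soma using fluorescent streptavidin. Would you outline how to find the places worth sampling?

The usual approach is to identify the axon, follow its branches and dismiss the remaining processes as dendrites. Its flaw is that these neurons can launch several axon-like processes, so entire terminal fields could be left off your sampling list.

Start by completing your vasopressin and vesicular glutamate transporter 2 (vGluT2) fluorescence images. In sections already exposed to streptavidin, the tracer is occupied, so apply biotinylated peroxidase by itself (1:100) overnight. Follow with an hour in full avidin-biotin complex and develop with diaminobenzidine. Match processing across sections as closely as possible to avoid uneven shrinkage.

Next comes the decisive work. Under the 100× objective, catalog all outgrowths of the soma and proximal dendrites across neighboring sections, and withhold each name until you reach that process's end.

Then assign categories. One or two beaded, often thick main axons may bend around the fornix toward the median eminence. Their side branches are collaterals, however early they leave. An independently arising process qualifies as axon-like through vGluT2, steady caliber over a long distance, or abundant thin beaded branches. Brief, delicately beaded extensions of dendrites remain undecided and should be colored separately.

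Work outward through alternate sections until staining runs out, then develop the intervening ones. Look alongside the third ventricle toward the suprachiasmatic nucleus, and in the amygdala, preoptic area and lateral habenula. A fiber lost at the stria medullaris, internal capsule or fornix may resurface, so examine the tract and its destinations. Show the break and flag anything beyond it as connected by inference.

Before trusting a site, distinguish continuous filled tubes from endogenous biotin dots. Take a focal series of the parent origin too, since a contacting cell's process can acquire tracer while its soma stays blank.

Finally, list minimum numbers of origins and branch points per category, with undecided processes both in and out. The supporting evidence is scant and lacks confirmed initial segments, so check each new cell afresh. Adding the origins to your electron microscopy would help test whether these axon-like processes are true axons.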